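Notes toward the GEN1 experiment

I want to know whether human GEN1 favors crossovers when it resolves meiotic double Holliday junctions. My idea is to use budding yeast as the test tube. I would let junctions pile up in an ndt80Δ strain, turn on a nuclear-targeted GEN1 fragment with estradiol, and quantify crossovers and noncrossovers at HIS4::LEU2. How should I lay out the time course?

If I simply induced and took the ratio, I would credit every new product to the stored junctions, and that could be wrong. These arrested cells keep making double-strand breaks and noncrossovers. With the yeast enzyme Yen1ON, products lean toward crossovers while breakage continues and come out about even once it stops. I can't assume GEN1 does the same, so I need to check.

First I'll follow an uninduced culture across my induction window. If both products are flat and breaks are near background, the simple design will do. In this strain I expect a rise, which calls for the following steps.

1. I'll move the construct into a REC104-FRB anchor-away background, where rapamycin turns off break formation.
2. I'll wait until seven hours into sporulation, with most cells fully synapsed, so that junctions have formed. Then I'll split the culture between 1 µg/mL rapamycin and DMSO. Breaks should approach background after about an hour in rapamycin.
3. At eight hours I'll sample both flasks and split each between 4 µM β-estradiol and vehicle, making four cultures.
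4. I'll follow all four to twelve hours and confirm that products plateau with rapamycin alone.
5. For rapamycin plus estradiol, I'll divide the crossover gain from eight to twelve hours by the noncrossover gain.
6. For DMSO, I'll subtract the vehicle gain from the induced gain for each product before dividing. Otherwise background noncrossovers could conceal a skew.

If a bias appears in DMSO and vanishes in rapamycin, it depended on continuing breaks. If it survives, it mainly reflects processing of the stored junctions, by GEN1 together with every other active pathway.

I'll start the uninduced time course and the anchor-away cross this week, and hold the induction until I know whether the background is flat.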